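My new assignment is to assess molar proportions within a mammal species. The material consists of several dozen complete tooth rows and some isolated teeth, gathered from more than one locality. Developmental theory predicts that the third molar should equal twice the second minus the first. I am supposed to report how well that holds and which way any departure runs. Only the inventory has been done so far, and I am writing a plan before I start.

Teeth can narrow or broaden along a row differently from how they lengthen. The direction of a departure can therefore flip between crown length and crown area in the very same individuals. Neither is known to be the better index of size, so picking one could decide my answer for me. How often flips happen is unclear, because the evidence covers a single species. My plan must let me see for myself.

First, I will record each crown's greatest mesiodistal length and buccolingual width more than once, taking their product as area. Irregular crowns also get an outline area, though nobody has established that this brings agreement with length.

Second, I will settle on one specimen list for both measures. I'll check for locality and sex differences before merging groups, treating a ratio's coefficient of variation over roughly 15% as a warning. That guide fails if some animals lack third molars. Isolated teeth can contribute approximate mean ratios, tentatively with four or five per position, but assembled rows distort variance, usually upward.

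Third, and most important, I will compute individual deviations, D = (M3 − 2M2 + M1)/M1, in a length column and an area column. Each column's mean gets a 95% bootstrap interval. Values below zero indicate a shortfall.

Fourth, for each measure, I will see whether reduced major axis regression of M3/M1 on M2/M1 gives slope 2 and intercept −1. Given at least 40–50 intact rows, I can also ask whether variation follows the model, which a good average fit cannot show. After accounting for measurement error, Var(M3) should equal 4Var(M2) + Var(M1) − 4Cov(M1,M2), Cov(M1,M3) should equal 2Cov(M1,M2) − Var(M1), and Cov(M2,M3) should equal 2Var(M2) − Cov(M1,M2).

Finally, I will present the two intervals side by side, each with its direction. An unqualified "larger" or "smaller" requires both to exclude zero on the same side. Anything else sends me to the width ratios to look for changes in shape before I suggest a mechanism.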